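A yeast geneticist would naturally assume that deleting the adhesin gene FLO11, which turns fluffy colonies smooth, reveals how smoothness affects gene expression. Yet an equally smooth mutant, lacking CIS3, changes far fewer genes. Losing Flo11 possibly disturbs signalling as well, so shape gets blamed for too much.

In general, a part removed for one of its roles may have others, and the outcome reflects every role lost.

**Exercise**

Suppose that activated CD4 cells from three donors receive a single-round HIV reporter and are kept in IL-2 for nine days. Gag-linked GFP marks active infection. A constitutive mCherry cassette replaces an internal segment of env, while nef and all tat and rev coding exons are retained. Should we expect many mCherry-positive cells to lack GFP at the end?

**Solution**

The env segment, like FLO11, has been treated as having a single role. It also belongs to the tat/rev intron, and keeping exons does not guarantee their expression. A promoter cassette between them can reduce Tat, which drives transcription, and Rev, which exports the GFP-bearing RNA. Most marked cells may therefore stay dark through day nine, and we would mistake a reporter defect for the cells' tendency to latency.

Results differ between laboratories, so test this prediction. Transfect reporter and unmodified parent in parallel, and compare spliced tat/rev by RT-qPCR, normalised to gag. For the latency measurement, choose a cassette downstream of the second coding exons, even though Nef is lost, and validate that version likewise. With it, expect most dark cells to become active by about day five. Larger inocula also shrink the latent fraction, so titrate both reporters and compare them where their total mCherry-positive percentages overlap.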